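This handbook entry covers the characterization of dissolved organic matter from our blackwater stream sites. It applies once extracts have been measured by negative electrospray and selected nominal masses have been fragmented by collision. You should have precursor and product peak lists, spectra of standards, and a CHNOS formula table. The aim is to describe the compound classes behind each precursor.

1. Recalibrate using CO₂ and H₂O losses, and save unassigned peaks, because they may carry omitted elements.
2. Load a broad negative-ion loss library that includes P, Cl and F. Symmetrical peaks, especially those assigned CHOS, can harbor unresolved ions with these elements.
3. Match every measured, singly charged precursor-minus-product difference within each window. Begin at ±0.2 mDa and adjust using the standards, so the tolerance reflects real error.
4. **List matches that contradict each formula before applying any subformula filter.** Filtering first destroys this evidence.
5. Run decoys and vary the tolerance, since crowded spectra produce accidental hits.
6. Flag and reassign peaks whose P, Cl or F losses recur above chance. Seek higher resolution or isotopologues, because evidence for this screen is still thin. A ³⁴S signal cannot establish purity, and neither can sparse fragmentation.
7. Report putative class proportions for consistent precursors, since matches do not prove structures. Give little weight to CO₂ and H₂O losses, which are widespread, and compare similar intensities, because stronger peaks match more.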